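An effect can come and go while you wait to measure it. Yeast mutants that make few meiotic DNA breaks pair their chromosomes poorly. Hold them in a long arrest, though, and some catch up, probably because breaks keep accumulating. By the time you look, their defect seems mild.

Likewise, during simulated digestion of certain oily drug formulations, the amount of drug in the watery phase plunges within minutes and then partly recovers. Sample only at the end and you underestimate the fall. Neither system waits for its observer.

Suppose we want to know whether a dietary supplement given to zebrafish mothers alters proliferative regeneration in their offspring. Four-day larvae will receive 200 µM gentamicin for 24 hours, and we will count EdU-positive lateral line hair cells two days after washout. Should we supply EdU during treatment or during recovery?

Our trigger lasts a long time, and a response that begins with its trigger may be largely spent by the end. Here, proliferation is known to peak about 12 to 21 hours after acute injury, so recovery labelling resembles the late yeast harvest or the final digestion sample. Both sets of offspring could look like undamaged controls, hiding any effect of diet.

Choose treatment. Evidence is limited, but EdU begun at washout can miss the whole increase, probably because the precursors have already replicated their DNA. Give 500 µM EdU with the gentamicin, chase for 48 hours in plain medium, and confirm that labelling exceeds that in EdU-only siblings before comparing diets.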